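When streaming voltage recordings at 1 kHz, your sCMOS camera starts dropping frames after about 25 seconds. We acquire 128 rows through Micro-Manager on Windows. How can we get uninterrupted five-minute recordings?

Most likely Micro-Manager's sequence buffer is filling because frames arrive faster than they are saved. Assuming 2048 columns at 16 bits, you generate about 525 MB/s, or 13 GB in 25 seconds and 157 GB in five minutes. Watch the Sequence Buffer Monitor during a run: a steady climb until frames drop confirms it.

Make sure Multi-Dimensional Acquisition is saving to disk as it runs, using image stack files or NDTiff rather than separate images. Use a local NVMe SSD that sustains at least 1 GB/s, and exclude the folder from antivirus scanning and syncing. Test it with a 200 GB write, since many SSDs slow sharply once their cache fills. Cropping to 512 columns cuts the data fourfold and may be enough by itself. A larger buffer absorbs brief stalls but only postpones a sustained shortfall.

If the buffer fills while the disk is mostly idle, reduce display updates and disable live processing. If frames drop with the buffer nearly empty, check the camera connection, give a USB camera its own controller, and turn off USB and PCIe power saving.

Request 300,000 frames at zero interval, letting the camera set the pace, and check its timestamps or frame counter for gaps in a full dummy run. If it still fails, stream through Pycro-Manager without the viewer, or use the manufacturer's recorder.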